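Today's reading keeps returning to one idea: tests that can fail at the same point will often back each other up when wrong.

On protein blots, antibodies bought from separate companies may all light up one strong, incorrect band. They probably bind overlapping stretches of the target and so share a cross-reaction. Removing the real protein reveals which band actually depends on it.

In mapping where a regulator sits on DNA, a second antibody-based survey tends to overlook the same sites as the first, possibly because machinery at gene starts obstructs both. Directly controlled genes then get filed, confidently, as indirect targets.

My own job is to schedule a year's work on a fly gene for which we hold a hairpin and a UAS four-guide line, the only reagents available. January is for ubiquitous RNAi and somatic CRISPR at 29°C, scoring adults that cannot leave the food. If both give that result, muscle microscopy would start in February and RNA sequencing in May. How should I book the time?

Every booking hangs on two tests with the same crude endpoint, and whatever fools that endpoint fools it twice. My reagents stand where the antibodies and surveys stood, although what they share is a consequence, with no common chemistry. Each might weaken flies for its own reasons, so a third reagent scored the same way wouldn't settle things. I could spend the year describing side effects.

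RNAi and somatic CRISPR can agree on stranded adults that germline nulls never produce, so the nulls go first in the calendar. In January I'll cross the guide line to nos-GAL4 with UAS-Cas9, screen a few dozen founders, and sequence two independent frameshifting deletions. Microscopy and RNA sequencing stay provisional until trans-heterozygotes show the defect at 29°C in inverted vials. If they move normally, the next slot goes to running each reagent in null and wild-type flies, where persistence in nulls would indicate an artifact and protection would suggest compensation.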